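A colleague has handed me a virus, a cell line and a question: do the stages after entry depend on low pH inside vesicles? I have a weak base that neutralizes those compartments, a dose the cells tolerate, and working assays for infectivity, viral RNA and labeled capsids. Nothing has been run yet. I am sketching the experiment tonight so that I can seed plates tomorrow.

Most people would first put the base on after adsorption, leave it there and compare final yields. A drop would be informative. A normal yield would leave me stuck, because the identical dose can be strongly inhibitory when it first arrives in the middle of exponential growth. Covering a period with drug does not necessarily test that period. Whether this reflects cellular adjustment or harm from an abrupt pH change is unsettled, as is how common it is, so I must check my own system.

My first plates will therefore establish a synchronized one-step curve for RNA and infectivity. From it I will pick five starting points: just after adsorption, ahead of the climb, mid-climb, at the top and on the plateau. Spare wells go to extra points along the climb, since being a sixth of a cycle late could mean missing everything.

Each start gets its own culture, a control with the same medium change, and a sample frozen at dosing. Everything else is collected together. I will plot log10(treated/control) against start time for both measurements. A final value near the dosing sample suggests accumulation stopped, while a lower one suggests material was lost.

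Entry needs its own plate, with cold binding, a short warm incubation in base and a washout.

If a window appears, I will look there at capsid forms on gradients, maturation cleavage on gels and replication sites stained for double-stranded RNA. Poor translation also erases labeled capsid peaks, so I need a protein synthesis measurement and a replication inhibitor for comparison.

Whatever happens, I will read vesicle pH mid-climb under early and acute dosing, then repeat the series with bafilomycin. Only a flat series with proven neutralization would let me tell my colleague that low pH is not needed.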